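Can an average be accurate and still mislead? In a suspension of drug nanocrystals, measured particle size can hold steady while large needles form, probably from dissolved fine particles. The numerous small crystals dominate the reading, and scarce needles may never be sampled.

In choice tasks, attentive mice tend to change sides after a mistake. Add their inattentive spells of choosing one side, and the tendency cancels or reverses. Both measurements blend populations that need separate inspection.

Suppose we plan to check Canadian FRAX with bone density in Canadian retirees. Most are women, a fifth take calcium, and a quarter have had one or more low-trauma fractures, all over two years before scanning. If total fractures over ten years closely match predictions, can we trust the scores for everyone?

A cohort total is another blend, in which a well-predicted majority can swamp a poorly predicted few. The needles, or attentive trials, are here people with vertebral or multiple fractures, whom FRAX records simply as previously fractured. Overall agreement would leave their underestimated risk unnoticed.

Compare observation with prediction separately for each history. Evidence from one registry supports multiplying major osteoporotic fracture probability by 1.3 after a clinically diagnosed vertebral fracture or at least two fractures, and hip probability by 1.7 after at least two. An isolated hip fracture stays unadjusted. With those corrections, and allowing for deaths, each group's ratio of observed to predicted risk should lie near one.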